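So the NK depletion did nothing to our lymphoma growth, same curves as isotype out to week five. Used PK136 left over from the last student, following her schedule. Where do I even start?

Start by checking whether the NK cells actually disappear. Give a few mice 200 µg intraperitoneally of old PK136, fresh PK136 or isotype, then count splenic CD3-negative NKp46+ cells two days later. Avoid NK1.1 staining, which PK136 masks.

- If only fresh antibody works, the leftover stock has deteriorated, so replace it.
- If neither works, suspect the strain, which is worth checking before injecting. PK136 works in B6 but not BALB/c, where you'd use anti-asialo GM1.
- If both work, NK cells may be returning between doses. Dose three days and one day before implantation, then every five to seven days, with bleeds before redosing.

If depletion holds throughout, your lymphoma may simply escape NK control. Try a smaller inoculum, with RMA-S as a positive control in B6.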